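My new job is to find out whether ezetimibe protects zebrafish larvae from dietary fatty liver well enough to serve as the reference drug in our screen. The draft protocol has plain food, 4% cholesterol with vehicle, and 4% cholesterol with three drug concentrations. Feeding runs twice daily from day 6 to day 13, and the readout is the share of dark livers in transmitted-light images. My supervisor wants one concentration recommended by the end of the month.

I should fast every arm for 48 hours before reading the livers. Otherwise, a clear liver could mean either protection or a responder that hasn't darkened yet. With no fast, or only a day's, perhaps a quarter to a third of the vehicle arm's responders would look healthy, shrinking the range in which I have to distinguish doses. Richer food wouldn't solve that.

So I'll serve the final meal at noon on day 13, move all arms to food-free water at 14:00, and image under anesthesia at 14:00 on day 15. Lighting, exposure and white balance will stay fixed. Beside each visual call I'll record mean liver gray over mean neighboring muscle gray, which protection should raise.

I need the plain-food arm to remain clear, since starvation alone can produce liver fat, and I want Oil Red O confirmation in a subset. The timing isn't firmly established across stocks, so I'll first track untreated individuals from both diets at 0, 24 and 48 hours. My dose recommendation will specify protection against fasting-associated steatosis and state the interval.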